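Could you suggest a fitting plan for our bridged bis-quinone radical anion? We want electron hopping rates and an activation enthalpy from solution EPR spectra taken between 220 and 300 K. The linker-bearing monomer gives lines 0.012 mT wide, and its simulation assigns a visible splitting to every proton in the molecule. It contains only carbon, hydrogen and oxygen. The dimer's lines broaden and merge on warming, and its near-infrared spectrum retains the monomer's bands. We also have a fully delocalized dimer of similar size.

Use an ordinary two-site exchange fit with your monomer's couplings and measured widths.

That approach goes wrong when the monomer's width conceals unresolved couplings. Hopping averages those couplings, so treating them as fixed broadening makes simulations too wide and can inflate the rate. One then needs ENDOR to measure them and a refit of the residual width. Your monomer, however, has narrow lines and a resolved splitting for every proton, with no other abundant magnetic nuclei. Nothing significant is hidden in its width, so ENDOR is unnecessary.

1. Fit the monomer's couplings and line width at each temperature. Use the same solvent and acquisition conditions as for the dimer, with dilute, degassed samples and a modulation amplitude well below the line width.
2. Build two equivalent sites, each with the monomer's full couplings. Let each proton couple only while the electron occupies its site. The simulation will produce the averaging itself, so do not halve anything beforehand. Your retained near-infrared bands support this picture of a localized, hopping electron.
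3. Fix the width at the monomer's value for that temperature, and fit only the rate k to the dimer spectrum. Inspect the residuals across the whole pattern, including the outer lines.
4. Scan k above and below the optimum. Report the rates at which the root-mean-square deviation rises by 5% as a gauge of uncertainty.
5. Measure your delocalized dimer over the same range. Where its lines broaden on cooling, slow tumbling is contributing, so leave those temperatures out of the activation analysis.
6. Plot ln(k/T) against 1/T for the remaining points, with k in s⁻¹. Multiply the slope by −R to obtain the activation enthalpy.

You can do the main fitting with the spectra you already have.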